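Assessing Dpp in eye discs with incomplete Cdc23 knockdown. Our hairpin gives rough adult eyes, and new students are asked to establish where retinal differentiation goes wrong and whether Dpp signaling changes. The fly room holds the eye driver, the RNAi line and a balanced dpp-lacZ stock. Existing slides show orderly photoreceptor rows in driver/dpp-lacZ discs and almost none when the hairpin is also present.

1. Breed four groups at a single temperature, ideally as siblings: driver only, driver with dpp-lacZ, driver with hairpin, and driver with both. Normal reporter controls are insufficient, because depleted tissue may fail under a burden that healthy tissue bears.
2. Score furrow presence, field size and Elav area per field area. These measures work in all four groups.
3. Check whether dpp-lacZ changes the hairpin's effect. This is the decisive comparison, since the reporter can make a progression defect resemble failed initiation. The frequency of such interactions is unknown. A difference makes its chromosome a modifier.
4. Name the defect from discs without lacZ. Posterior medial photoreceptors demonstrate initiation, and lagging edges suggest faulty lateral reinitiation. Rearing at 18°C can reveal this by softening the knockdown.
5. Stain that genotype and its control for phospho-Mad, because normal lacZ totals do not establish normal signaling. If nothing changes, investigate Wingless.
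6. Check mitotic counts and P35 coexpression to address growth and death, and verify specificity with another hairpin and rescue.
7. Approve the reporter for these conditions only if it leaves severity unchanged where worsening was possible.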